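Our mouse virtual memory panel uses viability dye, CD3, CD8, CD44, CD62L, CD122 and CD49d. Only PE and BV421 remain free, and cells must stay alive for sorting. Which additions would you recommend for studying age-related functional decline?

I would add Ly49 and PD-1.

1. Ly49C/F/I/H in PE (clone 14B11) separates out the regulatory CD8 cells that share your gate. They make little IFN-γ and tend to peak in middle age, so a changing mixture can look like functional decline. Sort Ly49-negative cells as virtual memory and collect the positive fraction separately. The split may not be clean everywhere, so check that Helios is enriched in a fixed aliquot of the positive fraction.
2. PD-1 in BV421 (clone 29F.1A12) helps exclude the exhausted-like cells that accumulate with age. These are mostly CD49d high but can spill into your gate.

Use BV421 for IL-18Rα instead if your readout is cytokine-driven IFN-γ, or for NKG2D (clone CX5) to track NK-like changes in each fraction. CX5 blocks the receptor, so omit it when sorting for NKG2D-dependent killing.

No surface marker reliably identifies dysfunctional virtual memory cells, so compare young and old sorted cells by dye dilution after three days with anti-CD3/CD28 or IL-15. Aged cells typically lose TCR-driven proliferation while retaining the IL-15 response. Use CFSE if that channel allows, since CellTrace Violet overlaps BV421.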